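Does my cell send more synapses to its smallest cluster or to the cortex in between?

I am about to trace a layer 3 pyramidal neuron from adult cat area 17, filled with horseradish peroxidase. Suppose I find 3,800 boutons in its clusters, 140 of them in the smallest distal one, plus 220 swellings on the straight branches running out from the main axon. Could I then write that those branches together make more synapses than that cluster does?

Those counts would not support it. In these cells almost all cluster boutons are synaptic, but only about half the swellings on the straight linking branches are, when the very small ones are counted. The remainder are bulges containing mitochondria and no vesicles. A light microscope shows the outline of a swelling, but it cannot resolve the vesicles, cleft and postsynaptic density that identify a synapse. Here is how to proceed.

1. Trace at 100× and label each swelling as belonging to a cluster or a linking branch. Include the tiniest. Size rather than position may be what predicts a synapse, so halving a list already stripped of small swellings could leave you too low.

2. Give each cluster bouton about one synapse, and multiply the linking count by factors from 0.4 to 1. Your 220 swellings would become 88 to 220 synapses. If you need a single figure, 110 is the first to try.

3. Test each claim at both ends. The cell's total would be about 3,890 to 4,020, so you could report that range and say that clusters dominate the output. Your comparison with the smallest cluster, however, reverses at a factor of 140/220, or about 0.64.

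4. A claim that reverses needs serial electron microscopy. Re-section sample stretches from both the cluster and the linking branches at 60 nm, find every swelling you mapped, and score it for vesicles and a postsynaptic density. This removes the false counts from those stretches. Keep results apart by swelling size and myelination, and by cell if you add more, because pooling may hide differences.

With your numbers, do the electron microscopy before writing that sentence. Expect a linking fraction near one half, and on that result report that the branches make somewhat fewer synapses than the smallest cluster.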